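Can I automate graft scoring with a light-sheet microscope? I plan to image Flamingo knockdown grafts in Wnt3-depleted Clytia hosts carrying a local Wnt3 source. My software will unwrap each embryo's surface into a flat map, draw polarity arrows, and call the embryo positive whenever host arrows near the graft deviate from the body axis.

Inspect the three-dimensional shape before unwrapping, because flat maps hide protrusions. A protruding graft acts as an aboral pole with Flamingo intact, and your software would call it positive.

Add control grafts that omit only the Flamingo morpholino. Use actin side views to label every graft as flush or protruding, report both counts per group, and reject the protruding ones. Flamingo knockdown spares oral and lateral neighbours and reverses aboral ones, except near the Wnt source. Set the software to look for that pattern around flush grafts remote from the source.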